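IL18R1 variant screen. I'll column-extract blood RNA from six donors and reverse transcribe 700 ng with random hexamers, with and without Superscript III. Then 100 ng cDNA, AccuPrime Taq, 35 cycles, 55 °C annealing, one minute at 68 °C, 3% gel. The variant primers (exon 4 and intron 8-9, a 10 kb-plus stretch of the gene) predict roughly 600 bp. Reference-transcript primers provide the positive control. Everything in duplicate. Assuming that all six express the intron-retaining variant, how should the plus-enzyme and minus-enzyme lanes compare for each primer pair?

Let's draw the two templates that the variant primers could meet. In the variant cDNA, the introns between exons 4 and 8 have been removed, so exon 4 sits close to the retained intron sequence and we get about 600 bp. In genomic DNA, both primer sites are present too, but they lie more than 10 kb apart.

That matters because column-purified blood RNA often carries some DNA, and an intronic primer will bind it. To give us a false band, though, the polymerase would have to cross the whole distance repeatedly. Taq manages roughly 1 kb in our one-minute extension, so we are about tenfold short, and even a completed product would stay near the top of a 3% gel. Fully unspliced pre-mRNA has the same problem. Mispriming at 55 °C over 35 cycles could give stray products, but a convincing one near 600 bp would be a coincidence, and if it came from DNA we would see it in the minus-enzyme lane as well.

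We might also wonder about partly spliced RNA, since random hexamers copy nuclear transcripts. A molecule that has lost the upstream introns but still has intron 8-9 would give the same band. That limits what we could claim about a mature, translated variant, but it doesn't change the lane pattern when we assume that the variant is expressed.

So for all six donors, in both duplicates, we expect a band of roughly 600 bp with the variant primers in the plus-enzyme lanes and no such band in the minus-enzyme lanes. The reference primers, assuming the usual intron-spanning design, should likewise give their predicted band only with enzyme. The variant band may well be fainter, although endpoint intensity won't measure relative abundance, and any primer-dimer near the bottom of the gel can be disregarded.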